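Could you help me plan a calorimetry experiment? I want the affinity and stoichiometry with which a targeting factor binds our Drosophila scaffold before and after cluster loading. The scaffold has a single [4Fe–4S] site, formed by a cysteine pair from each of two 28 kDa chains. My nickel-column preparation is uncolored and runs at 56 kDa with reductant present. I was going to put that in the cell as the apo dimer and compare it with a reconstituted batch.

Establish what your unloaded reference is before you titrate it. Adventitious metal can fill a shared cysteine site, survive reduction and leave no color. If that has happened, you would compare a metal-linked dimer with a cluster-linked dimer, and could entirely miss a preference of your factor for the free monomer. Your stoichiometry would also refer to the wrong particle.

Start with the decisive treatment, which is a night at room temperature in 25 mM MOPS, pH 7.0, containing 100 mM dipicolinic acid. Brief EDTA is not a proven substitute. Save material from before and after for ICP-MS, because this behavior has little documentation and the metal's role is an inference.

Pass treated and untreated samples through one calibrated sizing column, matching their concentrations and using degassed reducing buffer. A drop to 28 kDa suggests that metal was responsible.

In parallel, make the double alanine variant of the cysteine pair and check its CD spectrum for proper folding. Finding it monomeric both before and after chelation ties the pairing to that site.

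Now remove the dipicolinic acid and prepare your loaded sample from the stripped stock. Incubate it anaerobically overnight with 5 mM DTT and no more than a twelvefold excess of ferric chloride and sodium sulfide, desalt, and repeat the sizing. You want to see colored dimer from wild type and none from the variant. A substantial share may stay as colorless monomer, so collect the dimer for calorimetry.

Check loading with iron and acid-labile sulfide assays. For the unfractionated mixture, divide iron per two subunits by 4f to obtain clusters per dimer, where f is the proportion of protein in dimers and the monomer must be cluster-free.

If these results line up, titrate stripped monomer, counted per chain, and fresh holo dimer in identical anaerobic buffer. Recheck the holo spectrum afterward, since cluster loss takes only hours. Should pairing persist through mutation and verified metal removal, your original dimer model is probably sound.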